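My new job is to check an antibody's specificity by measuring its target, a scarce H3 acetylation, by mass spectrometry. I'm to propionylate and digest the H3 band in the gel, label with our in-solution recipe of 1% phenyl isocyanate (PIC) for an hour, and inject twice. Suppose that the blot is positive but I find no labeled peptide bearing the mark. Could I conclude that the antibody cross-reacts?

That inference rests on a conversion step working outside the setting it was designed for. Differently prepared material may react less completely, and whatever stays unconverted is missing from the peak being sought. Here, substances from the gel might consume PIC, though that is only a proposal. A real acetylation could sink below detection, and I'd condemn a good antibody.

Since the 1% recipe under-labels peptides recovered from gels, I'll replace it, and I won't presume that merely prolonging it would do. Each 10 µl of buffered peptides will get 3 µl of fresh 5% (v/v) PIC in acetonitrile, added in the hood, and 90 minutes at 37 °C. Before interpreting any absence, I'll search with PIC as a variable modification and inspect abundant peptides for unlabeled signal.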